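Read-depth analysis is meant to reveal which stretches of a gene exist in extra copies. It counts short DNA reads that match a reference. When a duplicate's introns have drifted too far to match, only its exons are counted, and a complete gene appears to have lost its introns.

Antithrombin staining is meant to reveal 3-O-sulfate groups on the sugar polymer heparan sulfate. It binds only some of the motifs containing them, so cells can lose all staining and keep most of those groups. Both methods register a subset of their target, which is easily mistaken for the whole.

**Exercise**

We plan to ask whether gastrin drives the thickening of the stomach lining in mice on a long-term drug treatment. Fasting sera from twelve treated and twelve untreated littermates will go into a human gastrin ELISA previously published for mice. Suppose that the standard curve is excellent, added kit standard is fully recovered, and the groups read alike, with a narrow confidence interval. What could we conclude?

**Solution**

All the assurances concern one form of the target, while the conclusion concerns another. The kit standard resembles the well-matched exons or the favoured sugar motif. Mouse gastrin may resemble the uncounted remainder. If so, a true elevation would shrink towards no difference, and we would dismiss gastrin wrongly. Unlike those two blind spots, this one is unproven, since inadequate sensitivity or serum background could also hide a rise. The check must therefore test the whole measurement.

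We can conclude nothing about gastrin yet, however narrow the interval. At least one human ELISA already used in mouse publications can fail to detect established hypergastrinaemia. Besides spike and dilution checks, run sera from about four mutants unable to secrete acid and four matched normals. Require roughly the expected separation, and dilute high serum into the normal range to see whether modest differences register. If the kit passes, interpret the study groups. If it fails, retest unthawed aliquots by a mouse-validated radioimmunoassay.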